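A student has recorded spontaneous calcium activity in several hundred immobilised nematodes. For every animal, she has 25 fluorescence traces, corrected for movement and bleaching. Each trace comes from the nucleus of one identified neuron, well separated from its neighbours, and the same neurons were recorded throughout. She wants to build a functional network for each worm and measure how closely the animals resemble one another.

What would most people try first? They would calculate regularised partial correlations among the 25 traces, apply z = atanh(r), and correlate the edges between animals.

When can so few nodes mislead? In coarse stochastic PROFUMO fits of human fMRI, one trace represents a broad network whose parts behave differently. That probably creates false edges, so large cohorts benefit from 100–150 modes.

Should she therefore seek more components? No. Each trace already belongs to a single cell, so no distinct subregions have been pooled. She should proceed with the ordinary analysis.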